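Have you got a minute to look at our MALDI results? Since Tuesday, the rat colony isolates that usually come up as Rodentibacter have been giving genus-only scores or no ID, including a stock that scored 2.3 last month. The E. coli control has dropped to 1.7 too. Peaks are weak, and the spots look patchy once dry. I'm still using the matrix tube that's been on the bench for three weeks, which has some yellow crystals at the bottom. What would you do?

I'd replace the matrix. The crystals suggest solvent has evaporated and HCCA has dropped out, which fits the patchy spots and weak control.

Dissolve fresh HCCA at 10 mg/mL in 50% acetonitrile, 47.5% water and 2.5% TFA, using fresh solvent. Spot overnight E. coli and your Rodentibacter stock with old and new matrix side by side.

- If fresh matrix restores scores above 2.0, discard the old tube and rerun everything since Tuesday.
- If spots stay patchy, try a clean or new target with thinner smears.
- If spots look good but scores stay low, recalibrate with fresh test standard. If that fails, request a laser, source and detector check.

Keep matrix in small, tightly capped aliquots in the dark, and replace it weekly.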